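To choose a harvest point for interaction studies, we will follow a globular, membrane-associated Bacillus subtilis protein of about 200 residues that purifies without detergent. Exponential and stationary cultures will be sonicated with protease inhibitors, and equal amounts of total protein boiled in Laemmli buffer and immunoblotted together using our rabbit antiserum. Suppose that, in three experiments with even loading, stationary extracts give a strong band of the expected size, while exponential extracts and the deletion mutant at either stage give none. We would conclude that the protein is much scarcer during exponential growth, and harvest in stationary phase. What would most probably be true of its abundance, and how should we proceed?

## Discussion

The straightforward expectation is that the protein accumulates in stationary phase, as many Bacillus proteins do. The deletion mutant ties the band to your gene, and three evenly loaded experiments blotted together make a transfer or loading accident unlikely. For the protein to be equally abundant during exponential growth, something would have to hide it in those samples specifically.

Boiling can aggregate very hydrophobic membrane proteins and keep them out of the gel. But yours is small, globular and purifies without detergent, and the stationary band shows that it tolerates the treatment. It might bind membranes more tightly during growth and be lost in a pellet, but you describe loading total protein, with no membrane removal step. Degradation after lysis also fits poorly, since you include inhibitors and Bacillus proteases are generally more troublesome in stationary phase, where your band is strong.

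Could a modification or binding partner mask it? A rabbit antiserum usually recognizes several epitopes, so one modification is unlikely to erase all binding, and boiling in SDS should remove noncovalent partners. Processing or covalent attachment would more likely shift the band than abolish it. Poor lysis is no better an explanation, because growing cells are usually at least as easy to break.

None of these accounts for the pattern as well as a real difference in abundance. The protein is very probably much scarcer, as a share of total protein, during exponential growth, though it may be present below your detection limit. Go ahead and harvest in stationary phase, at the point that gave the strong band.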